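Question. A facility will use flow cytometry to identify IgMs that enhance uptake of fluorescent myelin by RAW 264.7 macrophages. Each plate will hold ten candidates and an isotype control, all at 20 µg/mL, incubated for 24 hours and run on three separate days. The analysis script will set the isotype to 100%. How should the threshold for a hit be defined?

Model answer. Every score depends on one reference that is itself a biological reagent. If a shared reference lowers the response, all scores rise together, and a stricter significance test cannot remove the bias.

Should this isotype reduce uptake by a third, inactive candidates would score 150% and be pursued as hits. Control IgM can suppress 24-hour myelin uptake in microglia. That rests on limited evidence, and in this cell line and instrument it is a possibility to test.

No threshold based on the isotype alone can establish enhancement. Add cells with myelin and matched vehicle to every plate, and make those the 100% mark. The isotype's own score should then reveal any suppression. Using log ratios across the three runs, define a hit as a candidate whose confidence interval lies entirely above vehicle, and label it specific only if it also exceeds the isotype.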